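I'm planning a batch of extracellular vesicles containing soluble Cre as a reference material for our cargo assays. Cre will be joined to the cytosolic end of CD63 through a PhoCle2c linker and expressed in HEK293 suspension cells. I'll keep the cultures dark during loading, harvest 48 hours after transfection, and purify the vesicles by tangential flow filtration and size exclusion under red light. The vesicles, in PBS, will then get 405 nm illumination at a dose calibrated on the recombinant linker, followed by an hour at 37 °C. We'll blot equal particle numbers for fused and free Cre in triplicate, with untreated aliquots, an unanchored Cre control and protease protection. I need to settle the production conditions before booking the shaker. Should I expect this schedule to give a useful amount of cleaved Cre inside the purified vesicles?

Putting Cre on the cytosolic end of CD63 should place it in the vesicle lumen, whether budding occurs at an endosome or at the plasma membrane. While the linker is intact, the anchor also keeps Cre from leaving for the nucleus. Some fusion will probably be degraded in lysosomes, and any Cre clipped off in the cell will load poorly, but I would expect those losses to reduce yield without defeating the method. Dark culture and red light remove the obvious cause of premature release.

PhoCle2c must fold and mature its chromophore before it can respond to light. An aerated 48 hour culture should allow much of it to do so, and the youngest molecules get further time during purification. Immature or misfolded linker will stay intact at any dose, so conversion may fall short of your recombinant calibration. Otherwise, that dose should transfer reasonably well at similar sample depth, because PBS and thin vesicle membranes absorb little at 405 nm.

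After cleavage, the two linker fragments have to separate, and an hour at 37 °C should be ample for a variant designed to dissociate quickly. Released Cre is far too large to cross an intact bilayer. Because you illuminate after purification, it has no opportunity to escape back into the producer cell, and should simply remain in the lumen. A denaturing blot will strictly report cleavage, since SDS separates the fragments anyway, but cleavage is what you are asking about here.

The main ways to get a misleading free Cre band are already covered. Proteolysis in the dark or breakage during sample preparation would show in the untreated aliquots. Cre stuck to the outside, or leaking from damaged vesicles, should fail protease protection. The unanchored control shows how much gets packaged without CD63.

So yes, I would expect a useful amount of cleaved, protected Cre, with some fusion remaining. I am fairly confident of a clear increase after illumination, though less sure of the amount per particle, which depends on expression and loading. Book the shaker and run the schedule as written.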